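Artificial membranes let biochemists test inhibitors on a purified transporter. A greasy inhibitor that approaches through the membrane can seem far weaker in short, saturated lipids than in a natural-style blend, possibly because it penetrates less well. In general, a weak response may reflect the route to a target as much as the target's sensitivity.

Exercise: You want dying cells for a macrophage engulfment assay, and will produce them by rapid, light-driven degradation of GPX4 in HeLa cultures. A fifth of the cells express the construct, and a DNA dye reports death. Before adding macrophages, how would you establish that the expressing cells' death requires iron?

Solution: Any blocker must pass a barrier here, and one that cannot will make its target seem irrelevant. The chelator corresponds to the inhibitor, the plasma membrane to the artificial lipids, and iron, probably intracellular, to the transporter. You cannot simply exchange a living cell's lipids, so choose a chelator that crosses them.

Deferoxamine, the familiar choice, crosses poorly. It can halt spread to neighbors yet miss the expressing cells' iron dependence, even with hours of preincubation. Add permeable 2,2′-bipyridyl at 100 µM, initially 30–60 minutes before light, and score expressing cells separately against 0.1% DMSO controls. Not every laboratory sees deferoxamine fail, so check it in parallel wells.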